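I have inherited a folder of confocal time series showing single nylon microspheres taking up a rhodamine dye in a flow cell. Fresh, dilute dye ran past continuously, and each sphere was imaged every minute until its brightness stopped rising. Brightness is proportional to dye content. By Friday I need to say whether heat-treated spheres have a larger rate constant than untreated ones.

My spheres start dark, so anchoring an exponential at zero is tempting. But dye rushes in while internal diffusion layers develop, whatever instrument is watching. An anchored curve could look fine while exaggerating k as much as tenfold, unevenly enough to flip my answer.

I'll drop the (0,0) frame and fit brightness to q = qe − (qe − q0)exp(−kt), letting q0 float to absorb that rush. Keeping the frame would drag q0 back down. This correction has little independent validation, so I'll inspect early residuals and vary my starting guesses before ranking the treatments.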